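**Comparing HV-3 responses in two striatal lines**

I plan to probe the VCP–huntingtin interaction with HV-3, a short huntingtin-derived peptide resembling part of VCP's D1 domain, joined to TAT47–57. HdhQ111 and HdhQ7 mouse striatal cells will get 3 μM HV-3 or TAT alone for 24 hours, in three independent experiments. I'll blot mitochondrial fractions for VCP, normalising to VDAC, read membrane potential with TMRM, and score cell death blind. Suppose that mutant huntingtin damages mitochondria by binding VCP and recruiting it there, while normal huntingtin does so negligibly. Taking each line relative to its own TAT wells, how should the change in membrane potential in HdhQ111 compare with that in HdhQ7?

I picture an HdhQ111 cell just before dosing. On the stated model, mutant huntingtin keeps drawing VCP onto its mitochondria and their potential is depressed. Within minutes to an hour, TAT carries in some HV-3, which competes for VCP. Over the following hours, recruitment slows and mitochondria are repaired or replaced. An HdhQ7 cell takes up the same peptide but has almost no such recruitment to interrupt.

Is the mutant cell still relieved at 24 hours? Proteases will have been clearing the peptide, so the effect could fade. To erase it, though, both VCP recruitment and the damage would have to return fully before the reading. I think partial rescue is likelier, and the VCP blot will show whether displacement has lasted. The cell then spends perhaps half an hour taking up TMRM. With a non-quenching concentration and its usual medium and temperature, it should remain in the treated state, and differences in dye loading between lines largely cancel against their own TAT wells.

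I also wonder whether HV-3 displaces other partners of VCP or huntingtin, which TAT alone would not reveal. To overturn the comparison, that would have to raise potential just as much in HdhQ7 or cancel the benefit in HdhQ111. Broad interference with VCP would more probably stress both lines, which the HdhQ7 wells and death scores should expose. Nothing here suggests an effect that large at 3 μM, so this limits proof of mechanism more than it changes my prediction.

I expect HV-3 to raise membrane potential in HdhQ111 relative to its TAT wells, with little or no change in HdhQ7. The change should therefore be clearly larger in the mutant line, accompanied by less mitochondrial VCP relative to VDAC, although recovery need not reach the wild-type level.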